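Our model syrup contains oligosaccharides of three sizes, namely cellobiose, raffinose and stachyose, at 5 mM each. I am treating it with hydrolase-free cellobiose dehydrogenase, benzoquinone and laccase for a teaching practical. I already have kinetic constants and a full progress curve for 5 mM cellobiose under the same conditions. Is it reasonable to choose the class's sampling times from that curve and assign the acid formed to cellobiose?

Both choices are reasonable. Chain-length preference needs direct measurement when several reducing oligosaccharides compete for the dehydrogenase, because their individual constants may misjudge which goes first. Raffinose and stachyose are nonreducing, however, so they lack the free anomeric position this enzyme oxidizes, and you have no hydrolase to release reducing sugars from them. Cellobiose is the only substrate in your syrup. Dose the enzymes for 5 mM reducing ends, pick times spanning the rise of your existing curve, and calculate conversion as cellobionic acid divided by starting cellobiose.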